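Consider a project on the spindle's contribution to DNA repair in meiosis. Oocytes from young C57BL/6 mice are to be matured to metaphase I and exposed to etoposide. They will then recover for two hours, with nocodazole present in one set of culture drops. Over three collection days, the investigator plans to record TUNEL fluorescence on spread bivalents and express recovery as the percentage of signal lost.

TUNEL counts only the DNA ends that its enzyme can label, so signal can disappear while damage remains. In these oocytes, it falls further during recovery with nocodazole than without, yet alkaline comets still show substantial damage. The ends may become inaccessible, chemically altered or wrongly joined. Percentage of signal lost would therefore award the best recovery to cells that are still damaged.

Routine controls give no warning. Nocodazole alone leaves chromosomes normal, and etoposide still raises TUNEL immediately in its presence.

Recovery should instead be measured by comet assay. On each collection day, take undamaged, freshly damaged and recovered oocytes, with and without nocodazole. Measure tail signal in all six groups, and calculate separately for each medium:

Fraction remaining = (recovered − undamaged)/(freshly damaged − undamaged).

Zero means a return to baseline, and one means no net recovery. Include a neutral comet for conclusions about double-strand breaks, as alkaline conditions also reveal single-strand and alkali-labile lesions. Compare the fractions across the three days, and conclude that nocodazole aids repair only if they are lower with the drug.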